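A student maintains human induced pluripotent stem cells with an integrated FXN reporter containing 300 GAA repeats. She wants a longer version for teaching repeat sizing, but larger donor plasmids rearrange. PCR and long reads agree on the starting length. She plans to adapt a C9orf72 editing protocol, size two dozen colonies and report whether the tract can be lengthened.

**What could a hasty report get wrong?** It could call the tract unexpandable. Nicking, which suits C9orf72, may fail at FXN, and two dozen colonies can easily miss rare gains.

**What should she try?** She should deliver wild-type Cas9 ribonucleoprotein cutting once, about 15 bp from the repeat, and screen 200–300 clones. In mouse ES cells, most stay unchanged and around 3% gain 100–240 copies.

**Will that transfer to human cells?** It may not, as evidence is sparse and labs disagree. She should pilot nuclease against nickase, including untreated controls, and confirm gains with long reads.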